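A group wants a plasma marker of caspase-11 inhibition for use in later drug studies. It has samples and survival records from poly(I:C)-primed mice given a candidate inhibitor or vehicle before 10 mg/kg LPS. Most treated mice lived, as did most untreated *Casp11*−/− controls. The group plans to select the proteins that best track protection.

Why might these markers mislead?

They could report TLR4 blockade. Despite priming, lethality at this dose may require both TLR4 and caspase-11.

Which samples should the group use instead?

It should find the lowest challenge at which primed *Tlr4*−/− mice reliably succumb and *Casp11*−/− mice fare better, confirm that the drug protects without TLR4, and sample those animals. About 25 mg/kg in PBS is a single-colony estimate to check locally.

Should the dose drop if most caspase-11 knockouts then die?

No. Losing roughly three quarters is expected, and easing the challenge risks restoring TLR4 dependence.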